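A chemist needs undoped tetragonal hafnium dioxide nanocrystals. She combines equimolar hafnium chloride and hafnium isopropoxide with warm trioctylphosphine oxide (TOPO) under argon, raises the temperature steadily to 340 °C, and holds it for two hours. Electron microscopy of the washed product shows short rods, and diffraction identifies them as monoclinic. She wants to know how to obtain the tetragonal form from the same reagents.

**1. Why did she get monoclinic rods?**

Crystals probably began forming on the way up, between 200 and 340 °C, where growth along one axis is favored. Limiting the final temperature does not avoid that interval. This explanation is inferred, although the effect of the heating procedure is reproducible.

**2. What should she change?**

She should let the solvent reach full temperature before it meets the precursors. She mixes 2 mmol of each solid in a glovebox and seals them in a transfer vessel. She heats 10 g of degassed TOPO to 340 °C under argon, then adds all the powder at once with vigorous stirring and an argon counterflow. Flammable, corrosive vapors call for a shield and venting into the hood. Two hours is a reasonable first hold, followed by cooling to about 80 °C and washing with acetone.

**3. Would adding at 390 °C lose the tetragonal phase?**

No, it gives slightly smaller dots that are still tetragonal. At either temperature, she should confirm the phase by diffraction and expect an aspect ratio near 1.3.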